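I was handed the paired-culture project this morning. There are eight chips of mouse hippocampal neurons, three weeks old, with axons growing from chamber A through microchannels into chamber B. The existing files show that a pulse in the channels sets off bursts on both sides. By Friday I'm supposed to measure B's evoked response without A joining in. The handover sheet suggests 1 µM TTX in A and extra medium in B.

I need two things at once: A must stop bursting when spikes run backward into it, and A's axons must still fire when I pulse them. TTX threatens the second, because it blocks their sodium channels. Extra medium in B is no guarantee, as flow calculations may fail in channels packed with axons. I could lose most of my evoked responses while B's spontaneous firing looked perfectly fine.

So I'll block A's excitatory synapses. CPP covers NMDA receptors, CNQX covers AMPA/kainate receptors, and a little of either in the channels won't stop conduction.

First I'll take spontaneous and evoked baselines, using 200 biphasic pulses at ±800 mV and 260 µs per phase, one every 3 seconds. Then A gets 50 µM of each drug. I'll set B's surface about 2 mm above A's, which by density × gravity × height gives around 20 Pa. I must measure the actual levels, since the wells may differ in shape. The first 20 minutes after pipetting get thrown out, and I need a sham medium exchange to see what handling does.

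Next I'll repeat the train and count each electrode's spikes from 10 to 300 ms on both sides. This is the deciding check: A's response should be gone and B's should remain. If B fades, I'll look for antagonist leaking across. I'll also scan A for leftover firing, because intrinsic and direct antidromic spikes need no synapses.

B may peak a little sooner, and its big spontaneous bursts may get slightly weaker and more frequent. I'll sort bursts by size so that pooling doesn't bury this. I won't call anything monosynaptic unless it is early, time-locked and abolished by receptor blockade in B.

The evidence is thin, and TTX seepage is only the likely explanation, so each chip must pass against its own baseline.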